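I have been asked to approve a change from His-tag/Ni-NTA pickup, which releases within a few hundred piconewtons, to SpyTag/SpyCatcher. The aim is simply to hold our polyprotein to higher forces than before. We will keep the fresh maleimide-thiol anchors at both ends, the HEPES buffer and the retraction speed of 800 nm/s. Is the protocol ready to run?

A handle that releases is giving way to a permanent one, so the anchors will no longer be reused. That can backfire when the old performance depended on supports toughened by earlier loads. With a very strong reversible pair, repeated pulls probably strengthen maleimide adducts through ring-opening hydrolysis, and covalent pickup can lower the maximum by forfeiting this.

For that to happen, though, the old handle must hold forces at which fresh anchors would fail. Ours lets go within a few hundred piconewtons, well before even a ring-closed adduct becomes limiting. Our present ceiling is set by the His-tag and owes nothing to conditioned anchors.

Replacing that weakest link should raise the detachment force, just as intended. I'll approve the protocol with the existing coupling procedure and select single tethers by their fingerprint as usual.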